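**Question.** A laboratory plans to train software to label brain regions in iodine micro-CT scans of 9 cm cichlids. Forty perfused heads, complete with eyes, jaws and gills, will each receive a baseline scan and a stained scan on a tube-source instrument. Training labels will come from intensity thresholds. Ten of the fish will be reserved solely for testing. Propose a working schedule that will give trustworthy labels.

**Model answer.** Leakage between training and test data is the familiar danger, but reserving ten separate animals deals with it.

More troublesome is that the labels depend on brightness, while every specimen has potential strong absorbers in the same position beside the target. Such objects preferentially stop low-energy X-rays. This beam hardening creates streaks and dark bands, and when the anatomy repeats, so does the error.

Here the absorbers are the lenses, once they have taken up iodine. Brain near the orbits may fall below threshold, by an amount that hasn't been measured. The software could learn those faulty outlines and still score well, because the test labels would share the fault. Baseline scans would give no warning.

The schedule must therefore include removal of both lenses between the baseline scan and the first immersion. On day zero, scan each head, cut a small opening at each corneal margin, divide the ligament and muscle holding the lens, and lift it out. Retain the eye cups so that the optic nerves and brain keep their positions.

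No time is needed for opening skulls, since stain enters through the skin, nostrils, mouth and cut neck. Provisionally allow four days in 50 mL per head of 1% iodine and 2% potassium iodide, stirred at room temperature and changed daily. Run a few heads first, scanning at every change, and fix the timetable once the orbits are free of streaks and the slowest region is sharply defined.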